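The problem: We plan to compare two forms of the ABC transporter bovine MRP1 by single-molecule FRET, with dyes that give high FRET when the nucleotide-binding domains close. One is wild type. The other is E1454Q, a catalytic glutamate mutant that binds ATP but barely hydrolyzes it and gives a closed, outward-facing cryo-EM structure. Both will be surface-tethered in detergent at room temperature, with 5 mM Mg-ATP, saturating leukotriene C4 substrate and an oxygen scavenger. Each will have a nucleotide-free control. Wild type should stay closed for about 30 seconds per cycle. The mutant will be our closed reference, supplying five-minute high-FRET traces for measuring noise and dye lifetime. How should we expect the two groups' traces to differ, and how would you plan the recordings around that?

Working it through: At first sight, wild type should open about every 30 seconds while E1454Q stays closed until a dye bleaches. That prediction requires that waiting for hydrolysis is what keeps the transporter closed, and that the mutant has no other reasonably fast way out.

Neither condition follows from the stated facts. A cryo-EM structure shows which state is well populated, without giving its lifetime. A molecule that closes for 30 seconds and opens for two is closed about 94% of the time and would readily yield a closed structure. The domains can also separate with ATP unhydrolyzed, and the mutation need not slow that route. If the long wild-type dwell mainly reflects slow separation of the domains, preventing hydrolysis might lengthen it surprisingly little.

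Shortage of ligand is not a convincing concern at 5 mM ATP and saturating leukotriene C4. Those conditions should speed reclosure, however, making both proteins mostly high FRET and their openings easy to overlook. The nucleotide-free controls will locate the open level, but cannot establish how long closure lasts.

This matters for the proposed calibration. If the mutant is assumed never to open, real openings will be scored as noise, blinking or acceptor bleaching. Noise would be overestimated and dye lifetime underestimated, and the resulting correction could erase genuine wild-type transitions. Selecting only unbroken five-minute traces might instead select damaged molecules.

The better expectation is that both groups will show long high-FRET periods interrupted by openings, with mutant dwells quite possibly in the same range of tens of seconds. Reopening within five minutes seems likely, while the size of any difference from wild type is much less certain.

Both proteins should therefore be recorded identically as switching molecules, starting with the mutant, at a frame rate that resolves subsecond openings. Brief direct excitation of the acceptor should be interleaved, so that low FRET with a working acceptor can be distinguished from a dark dye. Noise can then be measured within individual closed dwells, and dye lifetime from verified bleaching, without needing any molecule to remain closed for five minutes.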